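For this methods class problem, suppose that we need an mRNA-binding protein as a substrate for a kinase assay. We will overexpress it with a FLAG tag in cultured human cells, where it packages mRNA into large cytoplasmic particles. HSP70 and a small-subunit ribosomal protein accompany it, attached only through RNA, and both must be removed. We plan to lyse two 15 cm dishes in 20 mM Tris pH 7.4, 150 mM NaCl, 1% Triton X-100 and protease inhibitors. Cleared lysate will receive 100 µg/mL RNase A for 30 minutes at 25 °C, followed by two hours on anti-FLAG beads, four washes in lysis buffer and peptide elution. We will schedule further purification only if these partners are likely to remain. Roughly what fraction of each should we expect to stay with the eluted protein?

Since both partners are attached only through RNA, our first guess would be that almost none stays. We can set aside HSP70 binding our protein as a chaperone, because the problem excludes it. Too little enzyme is also unlikely, as 100 µg/mL is generous and RNase A works in this buffer. Four washes should then remove most of whatever is released.

But that confidence comes from how RNase A treats exposed RNA, and ours is packaged into large particles by an overexpressed binding protein. Could the connecting RNA be shielded? RNase A needs accessible, single-stranded pyrimidines, so coated or buried stretches and poly(A) could survive. The ribosomal protein presumably also sits within a 40S subunit, which protects the mRNA passing through it. We could therefore destroy most RNA in the lysate while sparing the very links that matter.

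In our favor, one cut in a tether can free a partner. That helps much less in a dense particle, though, where many protein-RNA contacts can hold nicked material together. Nothing in our procedure is designed to open these particles: 150 mM salt and Triton generally preserve them, and the washes use the same buffer. Peptide elution would then release any surviving complexes intact.

So we cannot calculate a fraction, and we should not assume that it is near zero. For planning, we should expect partial removal, with perhaps tens of percent of each remaining relative to an undigested preparation. That is a low-confidence estimate, because shielding is a risk we have inferred from the packaging.

Since both must go, we should schedule further purification, most simply a high-salt wash and second nuclease digestion on the beads. We can drop it if blots of eluates with and without RNase, matched for FLAG signal, show that both partners are already gone.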